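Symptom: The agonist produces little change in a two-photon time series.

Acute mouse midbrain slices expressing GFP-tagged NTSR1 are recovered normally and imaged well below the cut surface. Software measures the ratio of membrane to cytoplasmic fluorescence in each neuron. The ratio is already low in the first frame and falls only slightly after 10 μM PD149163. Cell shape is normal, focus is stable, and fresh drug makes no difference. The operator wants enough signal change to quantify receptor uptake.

The likely cause is that receptors left the membrane before acquisition, probably in response to neurotensin released by slicing. Raising laser power or normalizing the trace cannot restore that lost surface pool.

To fix this, prepare new slices and protect them with 1 μM SR48692, a reversible antagonist. Allow 30 minutes of recovery at 33 °C, followed by holding at room temperature. The antagonist must cover the whole holding period and may be added earlier. Switch to drug-free, carbogenated ACSF at 31–34 °C only under the objective. Capture a baseline, apply 10 μM PD149163, and scan every quarter hour for an hour. That dose works despite carryover, although onset times and weaker doses may be distorted.

Look for a falling ratio and new puncta relative to each slice's first stack. No-agonist and continuous-antagonist controls should gain no puncta. Bright membranes with a delayed response call for a longer washout.

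Evidence for the benefit is qualitative, so verify it against slices from the same brain held without antagonist.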